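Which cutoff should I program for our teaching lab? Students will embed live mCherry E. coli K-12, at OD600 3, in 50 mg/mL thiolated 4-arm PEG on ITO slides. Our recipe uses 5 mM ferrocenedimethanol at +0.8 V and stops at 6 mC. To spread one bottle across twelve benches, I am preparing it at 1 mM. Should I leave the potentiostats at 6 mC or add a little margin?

Neither setting is likely to give usable gels. With live E. coli, mediator below roughly 2 mM keeps passing charge while building almost nothing. The likely reason is that bacteria reduce it before it reaches the thiols, and the electrode simply oxidizes it again. Your counter includes all those wasted cycles. Gel needs faster oxidant delivery, which a later cutoff cannot provide.

Stay at 5 mM and save stock with smaller volumes or shared slides. Before class, deposit one gel with bacteria present, rinse it and check its thickness. Adjust the duration from there.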